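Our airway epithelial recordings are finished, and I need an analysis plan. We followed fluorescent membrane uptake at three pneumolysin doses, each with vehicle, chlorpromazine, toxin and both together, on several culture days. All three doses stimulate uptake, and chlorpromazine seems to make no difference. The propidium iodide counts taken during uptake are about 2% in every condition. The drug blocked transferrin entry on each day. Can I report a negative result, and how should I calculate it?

Compare each toxin response with its matching control, using all three doses as they stand. Failed inhibition can mislead when a drug and a pore former jointly damage cells, because injury may contribute signal of its own. Your counts cover the combined treatment during uptake and show no added damage. That explanation does not apply, and you have no reason to repeat the series with less toxin.

1. Subtract background from each recording and divide by the initial fluorescence to get F(t)/F(0). This removes differences in starting brightness.
2. Divide the normalized toxin trace by that day's normalized vehicle trace. Divide the normalized combination trace by that day's normalized chlorpromazine trace. Using the drug-only group here separates an effect on resting uptake from an effect on stimulation.
3. Calculate the area under each resulting curve over one fixed time window. Average fields from the same culture, so that each independent culture contributes one value per condition.
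4. At each dose, subtract the area without drug from the area with drug for the same day. Plot these paired differences with their mean and confidence interval. The interval tells readers how large a reduction you could have missed.
5. Present the transferrin result and permeabilization counts beside the uptake curves. They establish that the drug worked and the cells remained intact.

If the calculation confirms your impression, write that chlorpromazine did not reduce pneumolysin-stimulated membrane uptake across the tested doses in intact airway cells. That is a sound negative result, and it counts as evidence against a major role for clathrin.

To make the stronger claim that the route is clathrin-independent, add unrelated, validated perturbations with the same controls, as you would for any conclusion resting on one drug. Keep the statement specific to membrane uptake, since you did not track the toxin itself.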